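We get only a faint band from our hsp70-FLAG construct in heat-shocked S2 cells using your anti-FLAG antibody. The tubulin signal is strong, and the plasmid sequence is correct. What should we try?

The likeliest cause is low expression, since strong tubulin confirms loading but says little about transfection or induction. Check these in order:

1. The cells may need more heat or recovery. Give them 30 minutes in a 37 °C water bath, then harvest after 1, 2 and 4 hours at 25 °C alongside an unheated sample. Protein continues to accumulate after the shock.
2. Few cells may carry the plasmid. Cotransfect a constitutive GFP plasmid into healthy, log-phase cells and induce 48 to 72 hours later. If under about 10% glow, optimize the DNA to reagent ratio.
3. The protein may be lost in your pellet, because heat shock makes many proteins insoluble. Lyse cells directly in hot SDS sample buffer.
4. Detection may be weak. Try the antibody at 1:500 to 1:1,000 overnight at 4 °C with fresh secondary and substrate, and confirm transfer with Ponceau S.

The quickest test is one blot with the recovery series, lysed directly, beside a known FLAG-tagged protein and untransfected cells. A weak positive control points to detection, so send us that image and the lot number. If the faint band also appears in untransfected cells, it is background.

If expression stays low, enrich by FLAG immunoprecipitation, or switch to a 3xFLAG tag or a copper-inducible metallothionein promoter.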